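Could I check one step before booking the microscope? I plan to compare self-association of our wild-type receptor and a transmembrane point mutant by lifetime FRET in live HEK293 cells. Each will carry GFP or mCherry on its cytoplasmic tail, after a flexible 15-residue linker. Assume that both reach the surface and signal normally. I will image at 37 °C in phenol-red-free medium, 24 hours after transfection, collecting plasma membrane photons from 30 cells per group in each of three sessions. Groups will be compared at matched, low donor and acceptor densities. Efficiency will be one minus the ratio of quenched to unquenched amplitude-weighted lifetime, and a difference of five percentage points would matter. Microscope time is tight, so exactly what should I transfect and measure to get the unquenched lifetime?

We need the lifetime GFP would have on the same receptor, in the same place, without an acceptor. The usual reference is the receptor-GFP fusion expressed alone, so let's see whether anything here defeats it.

Could we use soluble GFP instead? Its lifetime responds to the local refractive index, which differs near a membrane, so we need the fusion. Could the wild-type fusion serve for both? Probably, given the flexible linker and buried mutation, but any baseline difference would feed directly into our comparison. For a lifetime near 2.5 ns, five percentage points is only 0.05 × 2.5 = 0.125 ns, so each variant deserves its own reference.

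Without mCherry partners, our GFP-tagged receptors will pair with each other more often. However, transfer between identical GFPs changes polarization while leaving the lifetime essentially unchanged, so we don't need unlabelled receptor to dilute them. Omitting the acceptor also lowers the total receptor load, but at low densities, with normal trafficking and signalling, we have little reason to expect a different environment around GFP. A dark mCherry partner would therefore add little.

Could the labels or illumination mislead us? Autofluorescence and any green emission from immature mCherry can shorten the apparent lifetime, but matched donor and acceptor densities should make these contributions similar between variants. The same holds for chance encounters in the membrane. Bleaching mCherry to obtain a reference within each cell would cost time and risk photodamage, whereas separate donor-only cells avoid that exposure. Temperature and medium affect lifetime too, but the references will share both.

So the standard donor-only control is right, and we can be quite confident of it. We should transfect wild-type receptor-GFP alone and mutant receptor-GFP alone, and image both in every session as two of our 30-cell groups, at 24 hours and 37 °C in the same medium. We collect plasma membrane photons at the same donor density and settings as for the FRET cells, fit them the same way, and use each variant's mean amplitude-weighted lifetime from that session as its denominator. We should expect the two baselines to be nearly identical.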